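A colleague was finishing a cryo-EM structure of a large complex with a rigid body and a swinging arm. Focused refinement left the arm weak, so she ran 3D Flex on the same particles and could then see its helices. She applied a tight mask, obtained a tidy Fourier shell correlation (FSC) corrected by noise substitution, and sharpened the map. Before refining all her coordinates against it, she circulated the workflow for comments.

Her workflow never examines the solvent, where signs of overfitting may lie. The deformation model is common to both half-maps and could give them correlated background noise. Her mask would cut that away, and noise substitution only deals with correlation caused by masking.

She should recompute the FSC from unfiltered half-maps with no mask, for both the flexible and focused reconstructions, and read it through to Nyquist. If the flexible curve settles near zero and the density is better, she can proceed to the map's local resolution, though this does not certify it as unbiased.

If that curve alone levels off above zero or climbs again at high frequency, her plan must change. The flexible map should then guide only the arm, and only if the arm's resolution is clearly coarser than where the anomaly begins. She should low-pass filter to that local resolution or a little coarser, then fit a known or predicted structure with distance restraints, ignoring side chains. Final refinement of the complete model belongs in the focused map, with reference restraints retained. Her report should include masked and unmasked curves.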